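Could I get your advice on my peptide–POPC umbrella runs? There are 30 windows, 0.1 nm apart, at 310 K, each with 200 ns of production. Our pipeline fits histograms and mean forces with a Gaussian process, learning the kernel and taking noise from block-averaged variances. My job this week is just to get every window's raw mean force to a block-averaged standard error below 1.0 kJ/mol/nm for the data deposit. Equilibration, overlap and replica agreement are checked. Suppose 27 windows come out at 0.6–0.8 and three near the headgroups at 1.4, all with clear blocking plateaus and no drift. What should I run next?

The useful starting point is whether those three errors will shrink predictably with more sampling. Headgroup windows can hide slow rearrangements of salt bridges, lipid contacts or peptide orientation, and then a block error understates the uncertainty. But you have clear plateaus, no drift and agreeing replicas, so it is reasonable to treat these windows as simply noisier, with errors falling as the inverse square root of production time.

The Gaussian process might tempt you to stop, since it borrows information from neighbors and could report a smaller uncertainty there. Your deposit asks for each raw mean force, however, and the fit cannot change that number. Nor will unequal run lengths trouble it, because it already takes its noise from the block-averaged variances. Adding intermediate windows or changing the springs would not help much either. Overlap is already fine, new windows do nothing for the raw errors of existing ones, and a different spring would mean starting those averages again.

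That leaves the question of how long to run. Going from 1.4 to 1.0 takes 1.96 times the data, or about 392 ns in total, so merely doubling would put you right on the threshold. Since an estimated standard error is itself noisy, you could easily miss. A total of 500 ns predicts about 0.89 kJ/mol/nm, and 600 ns predicts about 0.81, which is a comfortable margin. The other 27 windows already pass and need nothing more.

I would continue just the three headgroup windows from their checkpoints for another 400 ns each, with identical settings, and then compute the block errors over the full 600 ns. That costs 1.2 microseconds altogether, a fifth of what you have already spent on production, and the three jobs can run side by side. It is very likely that all thirty windows will then be below 1.0 and ready to deposit.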